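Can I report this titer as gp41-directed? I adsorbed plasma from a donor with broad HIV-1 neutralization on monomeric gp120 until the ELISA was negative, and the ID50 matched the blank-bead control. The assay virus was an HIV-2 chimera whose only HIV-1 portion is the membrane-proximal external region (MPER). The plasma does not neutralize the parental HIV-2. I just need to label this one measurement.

Yes, label it MPER-directed. Surviving adsorption can mislead when the assay virus carries HIV-1 gp120, because N332-dependent antibodies may stay behind and neutralize it. Labs differ on how common that is, so with such viruses you would check adsorption against single and double glycan knockouts in several strains.

Your chimera contains no HIV-1 gp120, and its parent is not neutralized, so those knockouts would add nothing to this measurement. Report the titer as usual. Claiming that MPER antibodies explain the donor's breadth would additionally require peptide competition against HIV-1 strains.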